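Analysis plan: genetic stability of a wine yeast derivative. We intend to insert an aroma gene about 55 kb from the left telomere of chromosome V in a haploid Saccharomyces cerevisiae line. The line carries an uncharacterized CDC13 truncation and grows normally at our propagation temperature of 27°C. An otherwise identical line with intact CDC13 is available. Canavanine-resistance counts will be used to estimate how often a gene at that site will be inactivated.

The site will be accepted only after comparison of the two lines at 27°C. In yeast with impaired capping, single-stranded DNA can raise mutation tens of kilobases inward without slowing growth. Whether this truncation does so is unknown, so we will begin with native CAN1, at 33 kb.

Strains. Both lines will carry their only ADE2 next to CAN1 to reveal arm loss.

Growth and plating. Fresh thaws will spend five days on YPD at 23°C, followed by three days as single colonies at 27°C. At least twelve colonies per line will be diluted onto YPD and onto arginine drop-out medium with 60 mg/L canavanine and 4 mg/L adenine, then incubated at 23°C. White resistant colonies will count as mutations, and red ones will be excluded as arm losses.

Estimation. We will solve μ = f/ln(Nμ), where f denotes mutant frequency and N cells per colony, and compare median rates with 95% confidence intervals.

Mapping. If there is no increase, we will assume no gradient, and test a more distal reporter before excluding resection. If there is one, the sole CAN1 will be moved to 55 kb, 70 kb and just beyond 90 kb in both lines. These sites need no ADE2, since arm loss would remove essential PCM1. An excess that tapers inward will support a telomeric origin, and a uniform one will suggest a general mutator.

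Confirmation. For a tapering excess, derivatives with their only LYS2 at about 43 kb will be grown overnight in YPD to 1–2 × 10^8 cells/ml, washed, and given 45 J/m² UV-C in water. We will select on canavanine at 23°C and replica plate to lysine drop-out. Double mutants confined to the truncation line, with changes at pyrimidines of the unresected strand, will indicate single-strand exposure. Separately, we will test whether deleting REV3 removes the spontaneous excess.

Decision. The aroma gene will go where reporter rates in the two lines agree. We will measure 55 kb before using it and, if it is elevated, try just beyond 90 kb first.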